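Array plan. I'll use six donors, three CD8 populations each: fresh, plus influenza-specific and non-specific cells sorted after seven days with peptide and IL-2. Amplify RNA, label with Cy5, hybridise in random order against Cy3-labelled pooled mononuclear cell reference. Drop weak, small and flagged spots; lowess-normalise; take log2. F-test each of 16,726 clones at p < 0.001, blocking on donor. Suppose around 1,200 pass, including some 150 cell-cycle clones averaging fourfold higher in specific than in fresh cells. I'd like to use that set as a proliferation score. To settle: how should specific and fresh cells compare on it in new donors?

With so many clones tested, the first thing to check is how much of the list chance could supply. At p < 0.001, 16,726 tests should yield about 17 false positives, or roughly 1.4% of your 1,200. Even several times that number would hardly affect a coherent set of 150 cell-cycle clones.

Selecting clones by significance does inflate their apparent effects, so the fourfold average may shrink a little in new donors. Erasing it would require the difference to be mostly noise, which is implausible here. Fresh blood CD8 cells are overwhelmingly quiescent, whereas the specific cells have been expanding with peptide and IL-2 and should still be cycling on day seven. The common reference cancels between populations, and random hybridisation order protects against batch effects.

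Specific cells should therefore score clearly higher than fresh cells in new donors, by about two log2 units or slightly less, varying with the strength of each donor's response. Fix the clone list now, average its log2 ratios, and keep the same reference and harvest day. That is a reasonable proliferation score.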